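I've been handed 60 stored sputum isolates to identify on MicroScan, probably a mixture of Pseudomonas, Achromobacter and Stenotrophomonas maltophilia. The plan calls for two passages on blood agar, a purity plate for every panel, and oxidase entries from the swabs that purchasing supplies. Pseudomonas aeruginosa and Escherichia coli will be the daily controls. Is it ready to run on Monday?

One commercial reagent feeds every answer, and I would be checking it only on the easiest samples. Preparations carry properties that their specifications ignore, and these may show with just a few targets. I remember that factor X from plasma can behave well in binding tests with one adenovirus vector and mislead with another, possibly because a trace protease attacks only certain coats.

So my two controls can't vouch for the swabs on everything else. The known trouble is S. maltophilia, which some oxidase products call positive and others negative, though nobody knows why. That single positive can send MicroScan to another non-fermenter with every well correct, and I'd file those isolates under wrong names.

Before Monday I need another manufacturer's product and about ten confirmed S. maltophilia. I'll test them and the controls with both products, from the same overnight plates, at each product's stated reading time. The one that leaves S. maltophilia negative and still detects P. aeruginosa will settle disagreements. Suspect positives get both tests. If both are positive the entry stays, and if it is overturned I'll recalculate from the existing wells.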